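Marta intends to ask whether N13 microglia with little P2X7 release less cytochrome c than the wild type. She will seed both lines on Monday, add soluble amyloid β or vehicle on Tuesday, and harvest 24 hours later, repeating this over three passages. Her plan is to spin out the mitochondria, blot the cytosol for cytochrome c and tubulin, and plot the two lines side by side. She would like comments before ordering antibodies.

The treatment and controls are sound, but Marta needs the pellets she was going to spin away. Under these conditions, wild-type mitochondria lose around a third more cytochrome c than those of the variant, while wild-type cytosol contains slightly less. Her plot could show a tie or put the lines in reverse order, and more passages would not correct that.

The missing protein is probably shipped out in microvesicles. It is also possible that wild-type cells are more injured, leaking protein and shedding mitochondrial debris. The same change to her plan is needed in either case.

She should seed 10^6 cells per 10 cm dish, blot both fractions, and add a VDAC antibody to her order. If VDAC holds steady with treatment, she can divide each mitochondrial cytochrome c band by it and try percentage loss, 100 × (1 − treated/untreated), against each line's own vehicle control. She should call the result loss, as degradation or lower synthesis could be part of it.

I recommend going ahead, with mitochondrial loss as the main figure and the cytosolic blot beside it.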